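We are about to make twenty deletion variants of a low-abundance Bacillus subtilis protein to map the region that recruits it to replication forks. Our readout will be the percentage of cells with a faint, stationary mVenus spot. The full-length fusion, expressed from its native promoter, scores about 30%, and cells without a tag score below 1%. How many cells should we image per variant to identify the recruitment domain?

Spots like these can arise from bound protein or from the fluorophore itself, which can look stationary in about 30% of cells. Your variants might therefore all score alike, however many you image. Findings vary among labs, so first test mVenus alone under identical expression signals. Proceed only if the full-length fusion reproducibly exceeds it and that excess drops in non-replicating cells. Size the experiment around that excess. Use replisome subunits of known copy number to set your detection limit, since a variant scoring at background may still bind below it.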